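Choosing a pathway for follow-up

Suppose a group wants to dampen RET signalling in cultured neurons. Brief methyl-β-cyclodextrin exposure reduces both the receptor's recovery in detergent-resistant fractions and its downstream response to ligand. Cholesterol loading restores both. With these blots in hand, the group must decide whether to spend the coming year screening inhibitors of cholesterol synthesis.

The screen assumes that cholesterol was the lipid whose loss mattered. Rescue cannot establish this, and a cholesterol assay alone overlooks the alternatives. After mild treatment, a receptor may stop floating while bulk cholesterol appears constant and the proportions of phosphatidylcholine and sphingolipids decline. Loading may still succeed, conceivably by reordering the depleted membrane.

Before committing, measure all three classes in detergent-free membrane preparations from vehicle, treated, reloaded and time-matched recovery cultures, on at least three independent occasions. Normalize to protein and take 1 − treated/vehicle as the fraction removed. Laboratories disagree about which lipids fall, so this must be checked in the neurons themselves.

A selective cholesterol loss, corrected together with the phenotype, favours the screen. Wider losses leave the responsible lipid unresolved, although cholesterol may still matter, since bulk values can conceal surface depletion. In either case, first reduce cholesterol synthesis in a small pilot, confirm that cholesterol falls, and repeat both readouts. Even parallel changes would not prove that displacement of RET causes its weaker signalling.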